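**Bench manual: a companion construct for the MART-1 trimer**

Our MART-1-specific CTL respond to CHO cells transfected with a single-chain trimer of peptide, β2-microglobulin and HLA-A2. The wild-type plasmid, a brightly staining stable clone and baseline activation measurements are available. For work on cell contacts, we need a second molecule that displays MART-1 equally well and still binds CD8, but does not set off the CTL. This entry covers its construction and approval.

1. **Make V152E first.** Replace valine 152 with glutamate, counting from the first residue of the mature heavy chain rather than the start of the trimer. This α2-helix change can silence unrelated TCRs without sacrificing surface display. Do not default to the published hotspot K66A. Hotspots depend on the peptide, and CTL respond even to impaired ligands. K66A can also reduce expression although the peptide is tethered, so the control could be both active and too sparse.

2. **Add other helix substitutions if you can afford them.** Test them beside V152E by transient transfection, because V152E has support from only two specificities in CHO cells. Build each in the MART-1 trimer, as loss of recognition is visible only in a molecule that would otherwise stimulate.

3. **Leave out D227K/T228A.** It removes CD8 binding and only appears silent. Activation returns if nonstimulatory HLA-A2 on the same cell engages CD8.

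4. **Incubate with CTL for about three hours.** Stain for CD107a, IFN-γ and TNF, and reject any mutant that exceeds untransfected background on any of them. These responses have different thresholds, so one marker can miss remaining activity.

5. **Retest in bright stable clones matched to wild type.** Low density can conceal weak recognition. If you assess peptide display with a TCR-like antibody, stain an irrelevant-peptide trimer too, because such antibodies can cross-react on bright cells.

6. **Check CD8 function through coagonism.** Transfer the mutation to a nonstimulatory trimer and express it with a little wild-type MART-1 trimer. It should boost the response, since that enhancement depends on CD8 binding.

7. **Record the limits with the stock.** These assays measure activation rather than TCR binding, and a change beside the groove may shift the peptide's conformation. The mutant can still amplify responses to agonist on the same cell. Another TCR or allele needs fresh validation.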